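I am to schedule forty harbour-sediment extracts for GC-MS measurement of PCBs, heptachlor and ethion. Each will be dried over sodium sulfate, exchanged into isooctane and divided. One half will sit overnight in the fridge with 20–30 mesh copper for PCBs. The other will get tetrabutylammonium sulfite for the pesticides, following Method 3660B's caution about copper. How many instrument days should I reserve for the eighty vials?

Water in harbour extracts is what my colleagues would query, but the drying step covers that. I'm more interested in why there are eighty vials. The split depends on a rule established for something that shares a name with our reagent but differs physically.

Such rules make us expect the new case to behave like the old. A warming chamber set to give one mouse strain a fever-range temperature overheats another, possibly because the second is hyperactive. Both being mice guarantees little.

Here the original case is fine copper powder, and ours is granules, which are probably gentler because they expose less surface. Assuming powder's losses would make me underestimate recovery and double the instrument time.

Coarse, acid-activated, thoroughly rinsed granules give around 80–90% recovery of these pesticides from solvent, even overnight in the cold. Overall they are no harsher than sulfite. I'll activate ours with concentrated hydrochloric acid, rinse three times each with water, methanol and dichloromethane, and add half-teaspoons until fresh copper stops darkening. Since the evidence is limited to solvent, my first day goes to triplicate spiked harbour extracts, with native amounts subtracted. If recovery holds and sulfur disappears at m/z 64 and 256, I'll reserve time for forty vials plus controls.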